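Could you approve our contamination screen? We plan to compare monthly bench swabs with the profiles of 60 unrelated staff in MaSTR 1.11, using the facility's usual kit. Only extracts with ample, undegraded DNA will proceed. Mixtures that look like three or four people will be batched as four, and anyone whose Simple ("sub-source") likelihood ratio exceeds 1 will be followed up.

Poor template is the usual concern with surface swabs, but your entry requirement largely covers it.

I am more concerned that an uncertain count becomes a fixed setting, because a fit passes the error in its settings on to its results. Surgical imaging meets this when a background is forced to slope downward: leaked lamp light that slopes upward then contaminates the tumour-marker estimate.

Your three-person swabs will acquire a poorly defined fourth donor. The Simple LR probably exploits this by matching a person to different components at different loci. Evidence is limited, but expect uninvolved staff to exceed 1 even with good DNA, so you could be investigating most of the laboratory.

Please change the template to say "Overall LR". Although labelled "sub-sub-source", it averages whole-profile ratios over positions and addresses whether someone contributed at all. Non-contributors generally stay below or near 1 on it despite an extra donor. Run ambiguous swabs at both three and four, and set your follow-up threshold using many simulated non-contributors under each model. No more than about one in 1,000 should reach 1,000.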